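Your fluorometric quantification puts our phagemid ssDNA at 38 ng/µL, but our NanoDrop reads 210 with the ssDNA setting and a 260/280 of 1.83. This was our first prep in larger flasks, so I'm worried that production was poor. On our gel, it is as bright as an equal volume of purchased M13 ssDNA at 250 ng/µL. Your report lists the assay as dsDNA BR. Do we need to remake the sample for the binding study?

No, there is no reason to remake it. The dsDNA BR assay we used responds weakly to ssDNA, so 38 ng/µL is a substantial underestimate and says little about your production. Your NanoDrop reading and gel comparison agree on roughly 200 to 250 ng/µL, and the 260/280 of 1.83 is fine.

Use 210 ng/µL as the working concentration for the binding study. If you need a tighter figure for calculating affinities, ask us to rerun an aliquot with an ssDNA assay, ideally using your purchased M13 as the standard. A twofold dilution series of both on one gel would also confirm it, provided that the bands are not saturated.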